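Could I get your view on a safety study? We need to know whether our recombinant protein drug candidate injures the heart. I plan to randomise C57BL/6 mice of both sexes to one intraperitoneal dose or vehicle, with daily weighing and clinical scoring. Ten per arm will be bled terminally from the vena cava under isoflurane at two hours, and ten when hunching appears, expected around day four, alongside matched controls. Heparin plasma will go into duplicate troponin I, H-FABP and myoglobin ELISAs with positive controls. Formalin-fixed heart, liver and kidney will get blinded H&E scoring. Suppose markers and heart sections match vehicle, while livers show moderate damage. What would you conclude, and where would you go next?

The meaning of the negative markers depends on when injury could occur and how long its traces last. A protein given intraperitoneally usually reaches peak plasma levels over roughly one to several hours, depending on size. It must then reach the myocardium and damage cells enough to make them leak. Two hours could easily precede that sequence.

Clearance creates the opposite difficulty on day four. In mice, myoglobin and H-FABP disappear within hours, and troponin I after a brief, modest injury can return to baseline within roughly a day or two. Results on that timing are mixed, and some laboratories find troponin still clearly raised at 48 hours. The samples are about 94 hours apart, so an episode peaking at twelve hours could be missed by all three markers together. Hunching does not necessarily mark the time of cardiac injury, particularly when liver damage could explain it. Positive controls show that the ELISAs work, but cannot show that the bleeds were well timed.

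Histology partly covers this gap. Substantial necrosis on the first day should still leave inflammation and myocyte loss on day four, so normal sections argue against extensive destruction. However, a few sections of about five micrometres sample very little of a heart several millimetres across, and scattered or sublethal damage could escape H&E.

Other concerns carry less weight. Vena cava collection avoids the marker release caused by cardiac puncture, and matched controls account for anaesthesia and handling. Failed dosing is unlikely given the liver lesions, although intraperitoneal delivery can expose the liver disproportionately. Impaired renal clearance would tend to raise the markers rather than hide them.

The supported conclusion is probable liver toxicity, with no cardiac injury detected at the two sampled times. Extensive cardiac necrosis is unlikely, but transient injury remains a real risk. Before clearing the heart, repeat the same dose and measurements with matched terminal groups at roughly 6, 12, 24 and 48 hours. Confidence that the sampling gap matters is high, although whether it conceals injury is unknown.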